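A sample that already contains a substance responds weakly to more. A shortened DNA-unwinding enzyme can run without added ATP, its fuel, even after overnight dialysis. It probably holds nucleotide throughout purification, and so appears not to need any.

Similarly, neurons in fresh brain slices can withdraw neurotensin receptors from their surface before an activating drug is applied, probably because cutting releases the tissue's own peptide. In both cases, the control seems to have been treated during preparation.

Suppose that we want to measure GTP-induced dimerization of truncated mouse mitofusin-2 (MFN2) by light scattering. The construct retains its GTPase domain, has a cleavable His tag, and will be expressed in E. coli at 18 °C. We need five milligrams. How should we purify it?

This protein also meets its ligand early, since bacteria are rich in GTP. Retained nucleotide would produce dimers in the control, like the prematurely withdrawn receptors, and we would underestimate assembly. Truncated human MFN2 does emerge loaded and mostly dimeric from ordinary buffers containing 400 mM salt and 5 mM magnesium. For mouse protein this is a suspicion, so denature a pilot sample and look for nucleotide by HPLC.

If it is there, borrow the human protein's procedure. Omit magnesium, use 1 M NaCl for lysis and nickel chromatography, and dialyze overnight against 800 mM NaCl. Introduce 150 mM KCl and 5 mM MgCl₂ only at gel filtration, then confirm that the product is empty, monomeric and stable.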